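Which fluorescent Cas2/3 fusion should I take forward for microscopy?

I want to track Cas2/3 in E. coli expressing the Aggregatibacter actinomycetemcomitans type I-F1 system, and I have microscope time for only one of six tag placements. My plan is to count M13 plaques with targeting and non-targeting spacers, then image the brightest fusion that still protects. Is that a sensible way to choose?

That could spend your microscope time on a bright but inactive protein. Cells with this Cascade suppress M13 plaques even when Cas2/3 is missing, so a tag that ruins the enzyme can pass your screen. The non-targeting spacer won't catch it, as it also stops Cascade binding.

Choose by plasmid interference:

1. Line up the six fusions, untagged Cas2/3 and an empty vector, all with Cascade and an identical crRNA, host and induction.
2. Transform each with a multicopy target plasmid and a matched non-target plasmid, three times apiece.
3. Calculate fold interference as non-target over target transformants per microgram.

Pay most attention to the empty vector. It will show considerable interference from Cascade alone, and that is what a useless fusion can achieve too. Only the stretch between it and untagged Cas2/3 tells you about your tags, and that stretch needs to stand well clear of replicate noise.

Image the brightest fusion that approaches the untagged protein. If all six sit at the empty-vector level, redesign the linkers or tag positions before booking the microscope.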